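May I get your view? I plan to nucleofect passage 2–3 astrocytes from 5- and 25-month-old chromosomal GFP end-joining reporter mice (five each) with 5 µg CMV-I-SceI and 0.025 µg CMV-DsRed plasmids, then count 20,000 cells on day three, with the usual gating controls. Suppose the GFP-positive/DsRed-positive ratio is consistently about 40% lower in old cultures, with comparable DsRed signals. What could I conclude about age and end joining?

Your green signal requires a cell to take up plasmid, cut the reporter, join the ends productively and express the restored gene. Red reports delivery and expression. If end joining were unchanged with age, the ratio should be about equal in the two groups unless one of those other steps differed.

The first alternative I'd consider is that old cells make less I-SceI and so receive fewer breaks. Cutting would have to fall by about 40% to explain your result, which would take at least a similar drop in enzyme, and more if cutting approaches saturation. But both plasmids enter together and use the CMV promoter, so poorer uptake, promoter activity or translation should also lower DsRed. With only 0.025 µg of that plasmid, the red signal should be sensitive to such changes, and yours is comparable. You would need a sizeable defect specific to I-SceI, which nothing here suggests.

The other possibility is that the chromosomal reporter becomes less accessible or less well expressed with age, which a plasmid cannot track. Modest dimming would move few clearly green cells out of the gate, however. You would need something like silencing in two-fifths of otherwise responsive cells, consistently across old mice. That is possible but unlikely at a normally active reporter locus, and similar brightness among green cells in your existing data would further argue against reduced expression.

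I would conclude that early-passage astrocytes from old mice complete end joining at this reporter less efficiently, giving about 40% fewer productive events per transfected cell by day three. That supports an age-related decline in end joining. Keep the claim to cultured astrocytes and GFP-restoring repair, since the ratio does not identify the failing step, distinguish classical from alternative joining, or measure fidelity.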